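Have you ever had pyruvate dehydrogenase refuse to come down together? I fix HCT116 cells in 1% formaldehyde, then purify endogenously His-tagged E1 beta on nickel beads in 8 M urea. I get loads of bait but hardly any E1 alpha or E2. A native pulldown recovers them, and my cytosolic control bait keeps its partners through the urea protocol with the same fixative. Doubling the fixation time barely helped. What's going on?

Most likely, too few crosslinks form between the subunits, so urea strips the partners away. PDH is in the mitochondrial matrix, where some complexes crosslink poorly even under heavy fixation, so your cytosolic control doesn't establish that fixation works there or at these interfaces.

Blot the input for E1 beta without reversing the crosslinks or boiling, alongside another matrix complex such as HSP60.

- If neither shifts, try 2 and 3% formaldehyde for ten minutes in PBS. Even 6% may not be enough, so change crosslinker if no shift appears.
- If only HSP60 shifts, the interfaces probably lack suitably placed residues. Try the longer crosslinker DSP at 1 mM for 30 minutes, omitting reductants until elution, or an NHS-diazirine. Neither is sure to work, so recheck the shift.
- If E1 beta shifts but only monomer elutes, check the pellet and flow-through, then sonicate more and clarify gently, as crosslinked PDH is enormous.

Failing that, use your native pulldown, crosslinking it on the beads if you need to wash with urea.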